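Seeing a slightly high plasma reading for sphingosine 1-phosphate, you might hastily blame leftover platelets, which store this lipid, and spin the next blood sample harder. Yet beyond a moderate spin the reading creeps upward, perhaps because packed red cells release their own supply. The broader point is that overdoing a step can mimic underdoing it.

Keep that in mind as we change fields.

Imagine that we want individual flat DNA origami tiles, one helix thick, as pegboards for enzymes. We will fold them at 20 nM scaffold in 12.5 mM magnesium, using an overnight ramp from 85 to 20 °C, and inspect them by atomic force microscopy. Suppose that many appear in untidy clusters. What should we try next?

The tempting move is to intensify a step without knowing which side of its optimum we occupy. Once the intended work is done, whatever else that step promotes can continue unopposed. Our ramp is the centrifuge run, and our clusters are the high reading. They might reflect incomplete folding, or finished tiles gathering in the warm mixture. In the second case, a three-day ramp could cost us still more single tiles.

We know that multilayer origami can fold in one to four hours within a narrow window, sometimes above 60 °C. Additional incubation seems mostly to aggregate it. For flat tiles, treat that as a hypothesis. Denature a sample and watch its light scattering as you lower the temperature a degree every thirty minutes. Note where the signal jumps and how long it takes to level off. Anneal a fresh sample only at those temperatures, for those times, and cool it rapidly to 4 °C. If surplus warmth was responsible, a gel should show fewer multimers, and imaging should show intact, separate tiles.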